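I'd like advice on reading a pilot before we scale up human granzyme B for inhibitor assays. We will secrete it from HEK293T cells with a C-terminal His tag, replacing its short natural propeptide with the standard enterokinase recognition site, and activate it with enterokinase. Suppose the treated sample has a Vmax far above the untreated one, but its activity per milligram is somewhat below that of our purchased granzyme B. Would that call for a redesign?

Keep the construct, and read that result as successful activation of a preparation that needs ordinary quality checks.

A simple propeptide swap becomes a concern when a trypsin-family zymogen secreted from mammalian cells carries a new site without trypsinogen's acidic segment ahead of it. Activity can then be low even though the site is good. Your activator is enterokinase, whose recognition site is that acidic segment. You have already put it in, so there is nothing to restore.

Confirm that the designed cut falls immediately before the mature isoleucine. Then run an enterokinase time course, with untreated and enterokinase-only controls, until activity levels off. Check purity on a gel, and measure the concentrations of your protein and the purchased one by the same method. Assay them in the same buffer with the same substrate. Incomplete cleavage, contaminants or some misfolded protein could each account for a modest gap.

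If the plateau gives enough signal over background for your inhibitor assays, fix that activation time and scale up as planned.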